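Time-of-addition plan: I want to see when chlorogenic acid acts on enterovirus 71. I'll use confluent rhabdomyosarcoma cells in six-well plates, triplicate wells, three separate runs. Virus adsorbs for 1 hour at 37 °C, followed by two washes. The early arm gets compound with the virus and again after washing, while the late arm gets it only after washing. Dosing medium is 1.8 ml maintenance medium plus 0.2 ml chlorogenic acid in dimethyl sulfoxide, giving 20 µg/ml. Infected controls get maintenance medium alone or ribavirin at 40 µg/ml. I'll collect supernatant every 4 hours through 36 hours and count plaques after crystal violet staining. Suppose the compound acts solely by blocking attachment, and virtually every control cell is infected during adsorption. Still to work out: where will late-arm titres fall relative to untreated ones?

A pure attachment blocker added after washing should have nothing left to do. Virtually every cell is already infected, so there is little secondary spread to prevent, and late-arm titres would ordinarily track the untreated curve.

However, 0.2 ml of dimethyl sulfoxide in 2 ml is 10% solvent, roughly 1.4 M, whereas cultures usually tolerate about 0.1–0.5%. Exposure begins just as replication gets going and lasts up to 36 hours. That will disrupt metabolism and membranes and kill many cells, cutting virus production. Neither control has matching solvent, so the loss would look like inhibition after entry. The early arm would suffer too.

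The fix is a 20 mg/ml stock diluted 1:1,000, giving 0.1% solvent, with the same amount in every control and viability checked in uninfected wells. Under those conditions, the late and control curves should overlap.

As written, late-arm titres will fall well below untreated ones once progeny virus appears, because the solvent is damaging the host cells.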